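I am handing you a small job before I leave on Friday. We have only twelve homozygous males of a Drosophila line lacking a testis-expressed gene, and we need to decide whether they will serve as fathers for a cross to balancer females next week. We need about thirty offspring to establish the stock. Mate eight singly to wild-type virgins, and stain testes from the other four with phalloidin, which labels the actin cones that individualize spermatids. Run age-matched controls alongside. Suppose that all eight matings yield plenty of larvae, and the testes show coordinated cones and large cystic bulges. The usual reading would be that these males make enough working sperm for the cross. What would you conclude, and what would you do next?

Let me see whether anything could separate this result from what we need next week. Normal cones alone would not establish fertility, since sperm can individualize and still fail to swim, enter storage or support development after fertilization. But plenty of larvae means those steps have been passed. The same observation disposes of a severe paternal effect that kills early embryos, which an egg count might have missed.

Could the larvae have other fathers? An occasional female collected as a virgin has already mated, but that would have to be true of all eight to conceal complete sterility. With ordinary virgin collection, that is too remote to justify a paternity test. Could the offspring die later? They will carry a normal copy of the gene from their mothers, and nothing here suggests dominant lethality after hatching. Balancer females may be less productive than wild-type ones, but thirty offspring from eight fathers is fewer than four each. Even if only half inherit the chromosome we want, there is ample room.

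Then I wonder whether the test uses up what it is testing. The four dissected males are gone, but the eight survivors are the very individuals that have proved fertile. Males normally remate and replenish sperm and seminal fluid within a few days, and another week is a modest part of their reproductive life. The mutation could conceivably cause an early decline, for example through loss of germline stem cells. However, their siblings' testes show further cysts maturing, and since making sperm takes about ten days in this fly, next week's supply should already be under way. Nothing points to all eight failing together.

So I would conclude, with high confidence, that these males make enough working sperm for the cross. A subtle defect, such as poor sperm competition, remains possible but would not change the decision. I will move the eight males out of their test vials onto fresh food, and cross them to virgin balancer females next week as planned.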